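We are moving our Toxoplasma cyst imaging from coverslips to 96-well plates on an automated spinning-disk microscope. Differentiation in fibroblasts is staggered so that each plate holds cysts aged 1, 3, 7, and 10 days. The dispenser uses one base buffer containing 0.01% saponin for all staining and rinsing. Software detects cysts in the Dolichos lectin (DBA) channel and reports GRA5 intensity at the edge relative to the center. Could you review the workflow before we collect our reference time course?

The most important change is to add a detergent-free buffer line. A shared buffer looks well controlled, but older cysts lose peripheral GRA5 to saponin much more readily than young ones. Your edge-to-center ratio could fall reproducibly with age even if the protein never moved.

1. Assign three sets of wells to every age. Fix them all with 4% paraformaldehyde for 10 minutes, followed by a 0.1 M glycine quench.
2. In set A, dispense 0.01% saponin and wash it away after 10 minutes. Use the clean line for all subsequent blocking, antibody, lectin, and rinse steps. Flush shared tubing beforehand. Read membrane localization from these wells.
3. In set B, include 0.01% saponin in a 30-minute room-temperature block and everything afterward. This makes the wall visible on days 2 and 3.
4. In set C, do the same using 0.2% Triton X-100. This exposes day-1 walls and provides an extraction reference. It weakens GRA5 even in young cysts, so do not use it as your baseline.
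5. Detect objects in transmitted light and gate on a bradyzoite marker. Set A will lack visible DBA on days 1 and 3, so your current software would silently discard those cysts.
6. Export the number of cysts with edge signal over the number imaged, separately for each set and age.
7. For DBA-positive objects, take the widest slice and erode its mask one pixel at a time, measuring each layer. Subtract background and normalize each channel to its own peak. GRA5 peaking with or just beyond DBA is consistent with wall or membrane, though your optics cannot separate them.

Flag rims present in A but missing in B as probable extraction. Be wary of the ratio even in A, where poor antibody access may darken the center. These conditions were established on coverslips with one strain, so run a pilot plate with days 1 and 10 first.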